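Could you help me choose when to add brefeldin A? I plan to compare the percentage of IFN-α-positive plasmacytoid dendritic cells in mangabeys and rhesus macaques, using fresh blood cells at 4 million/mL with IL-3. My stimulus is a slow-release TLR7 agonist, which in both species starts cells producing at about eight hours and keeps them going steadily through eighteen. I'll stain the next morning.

Whenever recording begins well after a trigger, I ask whether the response could be over by then. That happens with inactivated SIV: induction is strong within two hours, mangabeys wind down before macaques, and cytokine released ahead of a late block is never stained. With that stimulus, you would block at two hours.

But the undercount depends on cells finishing before the trap closes. With your formulation they are just starting at eight hours, and neither species stops before harvest, so the customary delay suits you well.

Let the cultures respond for eight hours, add brefeldin A at 10 µg/mL to both species, and harvest at eighteen. Gate on live plasmacytoid dendritic cells and compare the positive percentages against your unstimulated wells as usual.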